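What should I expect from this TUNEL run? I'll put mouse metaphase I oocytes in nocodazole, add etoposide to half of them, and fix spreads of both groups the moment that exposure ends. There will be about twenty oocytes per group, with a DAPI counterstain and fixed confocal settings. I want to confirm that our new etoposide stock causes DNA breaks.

Best answer: You're labelling sites in a structure that your treatments could remodel, which can make a plentiful target look rare. For that to happen, though, the remodelling must take place before the sample is fixed.

With these two drugs, the trouble arises during recovery. Damaged oocytes left without microtubules develop disorganised bivalents, and TUNEL can then fall below that of repairing controls despite persistent damage, probably because the enzyme can't reach the ends. Neither nocodazole alone nor a sample taken straight after damage shows that problem.

Your design has no recovery period, and TUNEL still rises immediately after damage in nocodazole. If the stock is active, expect clearly brighter chromosomes in the etoposide group than in the nocodazole-only group. Stain the two together, compare their intensities, and read the increase as DNA breakage in the usual way.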